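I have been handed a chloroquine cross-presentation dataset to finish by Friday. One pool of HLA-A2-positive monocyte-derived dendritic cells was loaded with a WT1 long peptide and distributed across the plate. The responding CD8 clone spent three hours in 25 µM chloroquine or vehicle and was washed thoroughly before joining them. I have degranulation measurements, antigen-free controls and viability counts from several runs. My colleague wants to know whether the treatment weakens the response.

I will compare drug with vehicle within each run, subtracting the antigen-free background and taking the ratio among live T cells. Do I need HLA-A2 staining first? I would if the dendritic cells had been treated, since chloroquine can reduce their surface MHC-I and mimic blocked processing despite a normal peptide control. Here only the clone was exposed, and both arms met the same untreated presenting cells. The straightforward comparison stands. I will summarize the ratios across runs and report any decrease as reduced T cell responsiveness.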